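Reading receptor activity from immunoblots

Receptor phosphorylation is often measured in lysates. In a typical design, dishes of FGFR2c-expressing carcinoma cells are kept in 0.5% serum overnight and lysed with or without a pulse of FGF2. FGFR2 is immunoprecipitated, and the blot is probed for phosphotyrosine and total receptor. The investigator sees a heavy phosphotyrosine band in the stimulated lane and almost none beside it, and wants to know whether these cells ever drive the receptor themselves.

Answering this requires lysate from cells kept in 10% serum. Withdrawing serum overnight can reduce endogenous FGF2 without impairing the response to a recombinant pulse. The loss occurs in the dish, so it affects a blot just as it would an imaging assay.

Prepare matched dishes with 16 hours in fresh 10% or 0.5% serum. Within each group, compare vehicle and FGF2 (10 ng/mL), with and without infigratinib (300 nM), over the last 30 minutes. Include heparan sulfate (5 µg/mL). Divide phosphotyrosine intensity by total precipitated FGFR2, and blot the unstimulated input lysates for FGF2.

An inhibitor-sensitive basal band accompanied by cellular FGF2 suggests an autocrine loop. Extra ligand may barely strengthen a band that is already near maximal. If the band and FGF2 fade together in low serum, starvation probably interrupted the loop. Use neutralization and ligand knockdown to exclude serum as the source.

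This behavior is documented only narrowly, and published findings vary, as some sarcoma cells sustain FGF signaling without serum. Let your own paired lysates determine the medium for later work.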